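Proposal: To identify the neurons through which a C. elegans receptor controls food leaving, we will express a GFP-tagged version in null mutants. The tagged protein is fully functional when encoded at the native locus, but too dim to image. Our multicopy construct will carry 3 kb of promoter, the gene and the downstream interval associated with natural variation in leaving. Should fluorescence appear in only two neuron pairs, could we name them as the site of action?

Review: Many readers will ask whether GFP damages the receptor, but the functional native-locus fusion answers them.

My concern is that evidence about variation is being used to define a complete regulatory unit. A mapping experiment is blind to whatever its strains have in common, including essential sequences a long way off. Here the downstream interval identifies one place where regulation can differ, while the 3 kb promoter is simply a convenient length. The construct could shine brightly in two pairs and remain dark in the cells that govern leaving. The project would then pursue the wrong circuit.

Including a mapped interval does not make a transgene sufficient, and a reporter that fails to rescue leaving cannot locate the receptor's action. Behavioral rescue can take roughly 70 kb even when a small fragment corrects another phenotype. Additional enhancers or a context that prevents silencing probably explain this, although the size is known from only one locus.

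Please begin with overlapping fosmids that carry the tagged gene and 25–40 kb of flank on each side. Inject about 10 ng/µL of each with a marker. Compare the mixture with each fosmid, your present construct and marker alone, assaying leaving at least three times in each of three or more lines. If only the mixture rescues, confirm that this depends on an intact receptor gene, and shorten the flanks stepwise. Draw your candidate neurons from versions that still restore the behavior.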